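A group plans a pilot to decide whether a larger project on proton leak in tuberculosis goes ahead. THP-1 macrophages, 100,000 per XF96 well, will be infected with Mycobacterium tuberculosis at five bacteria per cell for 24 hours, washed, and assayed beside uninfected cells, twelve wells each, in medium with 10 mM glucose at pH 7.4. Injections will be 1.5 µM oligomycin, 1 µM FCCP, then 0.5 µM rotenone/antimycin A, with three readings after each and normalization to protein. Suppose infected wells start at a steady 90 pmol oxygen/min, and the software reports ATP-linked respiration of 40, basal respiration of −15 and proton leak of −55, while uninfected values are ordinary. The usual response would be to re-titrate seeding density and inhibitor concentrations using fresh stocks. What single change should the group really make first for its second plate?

I need to recover the readings behind those negative values. Basal respiration is the starting rate minus the rate after rotenone and antimycin, so that final rate must be 105. ATP-linked respiration of 40 puts the oligomycin rate at 50, and 50 minus 105 gives the leak of −55. The infected wells therefore consume more oxygen after respiratory blockade than they did at the start.

Would re-titration fix that? A steady 90 is comfortably measurable, oligomycin works, and the same stocks behave normally in uninfected cells. Infection could cause cell loss, but dividing by protein cannot reverse a sign. Incomplete inhibition confined to infected wells is possible, though I see little reason for both inhibitors to fail there.

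The subtraction assumes that background oxygen consumption stays constant. Yet it was at most 50 under oligomycin and apparently 105 later. Between those readings, FCCP enters the well and stays there. It can reach any remaining bacteria as well as the mitochondria, and M. tuberculosis can increase its respiration when uncoupled while being relatively insensitive to these mitochondrial inhibitors. FCCP might also stress infected macrophages into greater oxidase activity. I cannot tell which, if either, is responsible, but both would inflate the background after the leak measurement had been taken, and fresh stocks would reproduce the problem.

The rise could instead come from elapsed time or from rotenone and antimycin themselves. Removing FCCP would help distinguish those possibilities, and costs only the maximal respiration measurement, which a proton leak pilot does not need.

I am confident that the negative leak reflects an invalid background subtraction, and moderately confident that FCCP provokes it. For the second plate I would omit FCCP in both groups, injecting rotenone/antimycin A directly after the oligomycin readings and keeping everything else the same.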